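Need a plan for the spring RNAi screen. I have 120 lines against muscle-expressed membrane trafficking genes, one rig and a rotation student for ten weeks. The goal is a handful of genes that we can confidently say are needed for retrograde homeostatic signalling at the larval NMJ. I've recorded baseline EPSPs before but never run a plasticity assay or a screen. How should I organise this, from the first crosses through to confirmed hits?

I'd screen with acute philanthotoxin (PhTx), recording only treated larvae initially and saving three weeks for confirmation. At eight to ten larvae daily, expect to cover 80 to 100 lines, so rank them first.

1. Beforehand, expand a muscle driver such as BG57-GAL4 and learn the assay yourself. Incubate dorsally opened, unstretched larvae, CNS intact, in 20 µM PhTx-433 for ten minutes, then finish dissecting and wash. Record muscle 6 in HL3 with 0.4 mM calcium and 10 mM magnesium. Minis should halve while EPSPs stay near normal.

2. In weeks 1 and 2, train the student and start twenty crosses weekly at 25 °C. Check that you can detect a known block, such as dysbindin.

3. In weeks 3 to 7, record four muscles from two larvae per line, blinded, with daily driver controls. Require resting potentials of -60 mV or better and input resistance above 5 MΩ. Flag lines with reduced minis and EPSPs below 70% of treated controls, then immediately recross and order independent RNAis.

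4. In weeks 8 to 10, retest the best five with and without toxin, using ten muscles from at least five larvae per group. Real hits fail to raise quantal content (EPSP divided by mini amplitude) over their own baseline.

Before claiming a gene, require a second RNAi or mutant and a normal UAS-only control. Then retest hits and controls at a physiological 1.5 mM calcium, where even a complete block can vanish. Use two-electrode voltage clamp, since large EPSPs sum nonlinearly. If a line recovers, incubate at 0.4 mM and record immediately at 1.5 mM. Compensation then argues for intact induction with calcium-sensitive expression, so claim a requirement only at low calcium. If time runs short, cut lines before cutting confirmation.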